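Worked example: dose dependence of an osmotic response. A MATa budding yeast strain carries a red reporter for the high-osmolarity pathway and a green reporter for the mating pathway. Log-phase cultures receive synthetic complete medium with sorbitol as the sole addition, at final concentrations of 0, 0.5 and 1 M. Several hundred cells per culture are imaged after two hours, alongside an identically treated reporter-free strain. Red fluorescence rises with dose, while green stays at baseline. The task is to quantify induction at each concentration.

The choice of osmolyte needs special care when yeast receive mating pheromone at the same time. High-dose alpha factor together with 1 M sorbitol can kill about a third of the cells, and dead cells may fluoresce red without expressing a reporter. Such experiments call for KCl and a viability count under the combined treatment.

These cultures received no pheromone. Sorbitol alone is normally well tolerated at these concentrations, so it is a suitable osmolyte and the standard analysis applies.

Outline the cells in the transmitted-light image and measure the mean red intensity within each outline. Subtract the local background, and then subtract the median value for reporter-free cells at the same sorbitol concentration. Plot the distribution for each dose and report its median, using independent cultures to estimate uncertainty. Give fold induction only if the untreated signal is reliably above background.

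The rising red signal can be read as induction of the osmotic response. The unchanged green signal is what one expects from a mating pathway that has not been stimulated.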